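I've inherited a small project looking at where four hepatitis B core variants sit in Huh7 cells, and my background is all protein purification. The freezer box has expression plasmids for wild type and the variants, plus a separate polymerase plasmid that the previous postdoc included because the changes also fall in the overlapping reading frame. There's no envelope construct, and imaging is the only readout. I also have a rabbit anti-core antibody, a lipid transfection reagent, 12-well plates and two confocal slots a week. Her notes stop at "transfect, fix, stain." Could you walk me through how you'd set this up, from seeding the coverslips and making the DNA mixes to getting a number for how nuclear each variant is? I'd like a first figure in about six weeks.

I'd compare all five core constructs with and without polymerase, and report a nuclear to cytoplasmic intensity ratio per cell. You don't need envelope for this. First sequence the plasmids and check whether they encode core alone or a longer genome. With core alone, the polymerase overlap is irrelevant and you can drop that arm. With a genome, confirm your biosafety approval covers it.

Seed about 80,000 Huh7 cells per well on sterile 18 mm #1.5 coverslips, aiming for 60 to 70% confluence the next day. Use 1 µg DNA per well, starting with 875 ng core and 125 ng polymerase or empty vector. Keep polymerase below one-fifth of the core plasmid's mass, because excess tends to hold core in the cytoplasm. That limit is only a guide, so if a nuclear variant shifts with polymerase, try 30 and 60 ng, topped up with empty vector. Dilute the DNA and 2 to 3 µl lipid separately in 50 µl Opti-MEM each, combine for 15 minutes and add dropwise, deferring to your reagent's instructions. Include empty vector and no-primary controls.

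At 48 hours, fix in 4% formaldehyde for 15 minutes, permeabilize in 0.2% Triton for 10 minutes and block in 3% BSA for 30 minutes. Give the primary an hour, starting at 1:500, then fluorescent anti-rabbit at 1:500 with DAPI for another hour in the dark. Wash three times in PBS between steps, then mount in antifade.

Image a mid-nuclear plane at 63x with identical, unsaturated settings, collecting 50 to 100 positive cells per condition with the labels blinded. In CellProfiler or Fiji, outline nuclei from DAPI, shrink them slightly, and draw a cytoplasmic ring 1 to 2 µm wide. Subtract background and divide the nuclear mean by the ring mean, so values above one indicate nuclear enrichment. Wild type can itself be nuclear early or at low expression, so judge variants against it at the same dose and time, in cells of similar brightness.

Spend two weeks on plasmid checks and a wild type pilot, titrating the antibody and comparing two core doses at 24 and 48 hours. Run three independent transfections over the next three weeks, leaving one for the figure. Plot every cell, but do statistics on the three experiment medians. Fixed coverslips keep for a week in cold PBS if you miss a slot.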